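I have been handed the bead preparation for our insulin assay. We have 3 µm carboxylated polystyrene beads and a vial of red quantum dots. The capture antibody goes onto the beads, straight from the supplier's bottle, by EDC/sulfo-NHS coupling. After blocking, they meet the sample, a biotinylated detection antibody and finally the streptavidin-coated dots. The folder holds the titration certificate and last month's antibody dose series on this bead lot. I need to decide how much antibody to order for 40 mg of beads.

The usual approach is to scale up from figures for the plain beads, and its flaw is that those figures can stop applying once the beads are loaded with oleate-capped dots. Such dots gather at the surface and probably block carboxyls, leaving as little as a third of the coupling capacity even while titration reads higher. With beads like that, I would couple a cleavable reporter to the loaded batch, wash, release it and read the supernatant.

So when do our dots meet the beads? They arrive last, as a detection label, long after the antibody is attached. Nothing is swollen or polymerized into the polystyrene. The surface I will activate is the same one used in last month's dose series, so that series applies and a reporter assay would not change my order.

I will take the lowest antibody input per milligram that reached the signal plateau, multiply by 40 and allow a little for handling losses. I will keep the bead concentration, buffers and timing the same, and include our routine no-EDC control.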